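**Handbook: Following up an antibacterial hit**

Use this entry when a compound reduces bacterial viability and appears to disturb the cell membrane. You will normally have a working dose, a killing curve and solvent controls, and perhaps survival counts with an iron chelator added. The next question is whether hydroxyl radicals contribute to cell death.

Counts after co-treatment reflect the compound, the chelator and any interaction between them. Dipyridyl can be harmless separately yet heighten a membrane-active compound's radical signal, DNA breakage and killing. Other compounds show protection, and the frequency of this reversal is unknown, so check every hit.

1. Prepare solvent and compound with 0, 250 and 500 µM dipyridyl in at least three independent cultures, to reveal reproducible dose trends.
2. Measure viable counts and hydroxyphenyl fluorescein fluorescence by cytometry throughout, including dye-free controls. The co-treated samples matter most, because radical suppression must occur there.
3. Compute log10(count without compound / count with compound) at each dose, to account for the chelator's separate effect.
4. Read both results together, because survival cannot verify suppression. Parallel decreases suggest a radical contribution. Killing at baseline signal suggests that radicals are dispensable. A sustained or higher signal leaves the question open.
5. Compare both readouts with and without oxygen, omitting chelator, even after rescue, because neither probe nor chelator is fully specific. Use anaerobic starters and purged medium, and verify that an obligate aerobe cannot grow. Undiminished killing means that reactive oxygen is unnecessary, although it may contribute in air.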